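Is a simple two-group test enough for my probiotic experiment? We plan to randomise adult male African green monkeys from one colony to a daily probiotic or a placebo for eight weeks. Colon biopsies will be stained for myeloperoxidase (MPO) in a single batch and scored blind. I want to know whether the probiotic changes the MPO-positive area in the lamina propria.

Best answer: Both of your arms are drawn at random from the same colony, so they share a baseline, and the ordinary comparison is right.

Colonic MPO becomes misleading when green monkeys are judged against another species and heavy staining is taken to mean barrier damage. In at least one captive population, uninfected males show as much of it as some rhesus macaques with chronic SIV, even though their epithelium is mostly continuous. A cutoff imported from rhesus can then make healthy animals look ill.

You are importing no cutoff. Whether your colony normally stains lightly or heavily, the placebo arm captures that level, and the difference between arms estimates the effect of the probiotic on MPO.

Average percent positive area over 9–12 random lamina propria fields at 200×, so that each monkey contributes one value. Then run your two-group test and report the difference with its confidence interval.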